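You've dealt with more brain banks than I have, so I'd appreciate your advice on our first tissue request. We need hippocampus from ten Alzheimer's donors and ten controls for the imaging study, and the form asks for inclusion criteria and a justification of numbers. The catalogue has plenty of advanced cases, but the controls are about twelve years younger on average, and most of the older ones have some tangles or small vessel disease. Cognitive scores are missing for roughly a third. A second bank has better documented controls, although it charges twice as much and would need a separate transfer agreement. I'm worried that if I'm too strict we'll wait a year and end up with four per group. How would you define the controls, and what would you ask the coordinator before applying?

I'd define controls as having no documented dementia, Braak stage 0 to II, and absent or sparse neuritic plaques. Accept mild to moderate small vessel disease in both groups, but exclude hippocampal infarcts, hippocampal sclerosis and other major neurological disease. Some tangles are normal with age, and I'd prioritise matching within about five years over pristine pathology. Missing scores are acceptable if records or informants support normal cognition.

Ask the coordinator:

1. How many controls qualify now, and how many more if cognitively normal Braak III donors are allowed?
2. Are there younger sporadic Alzheimer's cases to narrow the age gap?
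3. What clinical evidence exists for donors without scores?
4. Can they match sex, postmortem interval, hippocampal level and especially fixation time, which affects both MRI and staining?
5. What are the fees and lead times, and can tissue be reserved?

Justify numbers from your primary outcome. Ten per group gives 80% power for a difference of about 1.3 standard deviations at a two-sided 5% level. Request two reserves per group, and list preferred and acceptable criteria to avoid reapplying.

If fewer than about eight controls qualify, use the second bank, taking some cases there too so that source isn't confounded with diagnosis. Enquire about its transfer agreement now, as that may be the slowest step.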